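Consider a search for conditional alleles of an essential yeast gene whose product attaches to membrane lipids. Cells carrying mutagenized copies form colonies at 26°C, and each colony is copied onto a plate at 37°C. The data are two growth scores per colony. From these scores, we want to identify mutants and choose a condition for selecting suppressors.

Growth requires that protein function, multiplied by cellular support, exceed a threshold. Heat lowers mutant function but may raise support, for example by supplying more PI(4,5)P2. The product can therefore dip below the threshold and rebound, which endpoint scores cannot reveal. This is the suspected, unproven reason that some boi1 mutants fail at 35°C yet grow at 37°C.

It follows that we should add 35°C, keep colonies failing at any warm temperature, and select suppressors where failure is confirmed. Expression may also shift the product, so use a centromeric plasmid, which yielded boi1 alleles where integration failed.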